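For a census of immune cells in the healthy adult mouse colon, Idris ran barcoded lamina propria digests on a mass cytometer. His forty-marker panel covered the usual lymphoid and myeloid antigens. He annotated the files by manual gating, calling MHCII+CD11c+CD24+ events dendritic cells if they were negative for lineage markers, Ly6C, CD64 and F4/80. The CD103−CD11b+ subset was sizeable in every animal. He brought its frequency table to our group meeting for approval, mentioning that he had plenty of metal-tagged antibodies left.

The review found that the table probably overstates this subset. Metal tags read the same surface proteins as fluorochromes, so they inherit the same blind spot. The colon holds atypical macrophages that display MHCII, CD11c, CD11b and CD24 while lacking CD64, F4/80, CD88 and CX3CR1. Idris's two macrophage markers both miss them.

He should check whether his panel contains both CD14 and CD26, and if so, plot one against the other within the CD103−CD11b+ gate. Something like three in ten events should be CD14+. Those that also express CD26 are dendritic cells, and those without it are the macrophages. Removing everything CD14+ would thus trade an overcount for an undercount.

Using staining controls, with CD103+ dendritic cells and conventional macrophages as landmarks, he should draw the boundaries and add together the CD14−CD26+ and CD14+CD26+ events for each animal.

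If either antibody was missing, the column should read "CD64−CD103−CD11b+ mononuclear phagocytes" until he stains more mice. The scheme comes from a single laboratory, so sorting the matching fractions to examine their morphology would be a sensible check.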